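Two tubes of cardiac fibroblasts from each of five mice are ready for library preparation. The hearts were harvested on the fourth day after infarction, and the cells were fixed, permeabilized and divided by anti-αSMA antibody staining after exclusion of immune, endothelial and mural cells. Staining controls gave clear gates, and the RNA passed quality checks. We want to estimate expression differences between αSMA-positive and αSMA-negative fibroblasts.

Correcting these data for hidden myofibroblasts just because the harvest was early would exaggerate the differences. The reason follows from how each tube is filled.

Suppose a gene averages A in αSMA-positive cells and B in negative cells. If a fraction c of the negative tube is actually positive, and RNA content per cell is similar, that tube reads cA + (1 − c)B. Subtracting this from a clean positive tube gives (1 − c)(A − B).

The value of c becomes large when sorting relies on a promoter-driven reporter that trails the protein. An αSMA-GFP sort at day 4 can leave most myofibroblasts among the dark cells.

Here, however, antibody against the protein decided where each cell went. No reporter had to catch up, so lag contributes nothing to c. With clear staining gates, c should be small, and the observed difference approximates A − B.

Go ahead with the usual fraction checks and fixation-compatible libraries. Then compare positive with negative samples directly, pairing them by mouse.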